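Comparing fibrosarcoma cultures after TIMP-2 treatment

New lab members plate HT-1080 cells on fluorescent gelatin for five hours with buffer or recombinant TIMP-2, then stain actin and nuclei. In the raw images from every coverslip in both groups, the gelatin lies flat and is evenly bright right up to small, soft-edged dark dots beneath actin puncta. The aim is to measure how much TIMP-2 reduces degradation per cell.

The coating is smooth in both groups, with no bright material piled beside the dots. Dark area misleads when treated cells rip the gelatin, leaving sharp gaps and folds. These images show neither, so ordinary thresholding is appropriate.

1. Pick one threshold between intact and digested gelatin, so both groups are measured alike.
2. Divide each coverslip's dark area by its nuclear count to allow for cell density.
3. Count the percentage of cells with puncta over dots, because it can vary independently.
4. Compare groups across independent experiments to capture variation between runs.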